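In Bacteroides fragilis YCH46, restoring the deleted recombinase BF2766 on a plasmid and then curing (losing) that plasmid yields all four locked ON/OFF combinations of two invertible promoters from a single parent. Simply deleting the gene and screening colonies can return just one combination, even though one promoter is nearly balanced in the wild type.

The recombinase is needed to flip both promoters, so removing it freezes them and restoring it restarts flipping. Uniform deletion mutants may reflect the culture's dominant orientations, but shared descent from one founder would better explain uniformity at the balanced promoter. The plasmid also removes the other promoter's strong OFF bias as judged by endpoint PCR, though how much this helps recovery isn't established.

Check first with orientation-specific PCR on a few deletion mutants from each of several independently constructed lineages. If the combinations you need appear, keep those mutants. If lineages differ but each is uniform, screen more lineages for common combinations. If all match or a rare combination is missing, use this recipe, which is workable but not known to outperform the alternatives.

1. Introduce the recombinase gene into one confirmed deletion mutant on a replicating, nonintegrating plasmid, and grow under selection.
2. Check by PCR that both orientations of each promoter appear. If not, first try passaging longer.
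3. Passage several independent cultures without antibiotic, plate, and identify antibiotic-sensitive colonies.
4. Type about 30 clones. If a combination is missing, roughly estimate its frequency p by multiplying its two orientations' frequencies, measured by quantitative PCR on those cultures. Finding it with 95% probability takes ln(0.05)/ln(1 − p) independent clones, or about 30 at 10% and 600 at 0.5%.
5. Restreak, and confirm that the plasmid and recombinase gene are absent and orientations stay fixed after passage.

If curing fails or a combination never appears, try installing it by allelic exchange. Measure transcripts from both loci in every combination. In this strain, locking the OFF-biased promoter ON raises expression from the other ON locus by tens of times, but not vice versa.

The wild type's OFF bias weakens in bile and in the germ-free mouse gut, but whether those conditions give more varied mutants isn't established. Nor is it established how far these results extend to other recombinases or species, so run the same lineage check there, even when wild-type orientations are balanced.

Ordinary deletion is enough when the gene plays no part in inversion, and any deletion mutant plus complementation can show that a recombinase is required for flipping. When you need every combination, type independent lineages first, then restore and cure to seek the missing ones.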